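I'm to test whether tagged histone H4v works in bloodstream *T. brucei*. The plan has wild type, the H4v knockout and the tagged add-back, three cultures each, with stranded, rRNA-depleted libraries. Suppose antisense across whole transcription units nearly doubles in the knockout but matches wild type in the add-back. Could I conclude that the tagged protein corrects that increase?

I'd be trusting a normal-looking total, and totals can conceal a change in one small ingredient. Kidney cells lacking Rac1 overactivate the contraction regulator RhoA just before division, but cells at other stages wash this out of a mixed extract.

For that to happen, the responding material must be swamped by material that doesn't respond. This is probably the fate of the local peaks after base J loss: they show in poly(A) libraries but vanish in depleted ones, with their 10–100 times higher baseline antisense. An unfamiliar mutant therefore needs both.

My target, though, is the broad H4v effect, exactly what depletion detects, and the knockout would demonstrate that in the same run. So yes, given tight replicates. I'll keep the plan, normalize to total mapped reads, and report such a result as rescue of unit-wide antisense in depleted RNA.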